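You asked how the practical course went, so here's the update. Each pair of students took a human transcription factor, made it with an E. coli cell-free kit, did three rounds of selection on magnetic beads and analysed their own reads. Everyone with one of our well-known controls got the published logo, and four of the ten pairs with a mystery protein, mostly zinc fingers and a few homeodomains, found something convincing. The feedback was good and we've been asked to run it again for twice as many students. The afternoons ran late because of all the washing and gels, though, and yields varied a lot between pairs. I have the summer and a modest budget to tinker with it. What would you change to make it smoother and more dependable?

That's a good result, and four out of ten is respectable for mystery proteins. I'd keep the design and spend the summer on faster washing, fewer gels and more dependable protein.

1. Move to strip tubes or plates with multichannel pipettes and plate magnets. This is where I'd spend first. Test whether three quick washes give the same logos, and include 0.05% Tween 20 so that the beads behave.

2. Drop the gels between rounds. Establish a fixed PCR cycle number beforehand and check products with a fluorescent dye or qPCR, keeping one final gel for teaching. Avoid overcycling, which adds bias.

3. Supply the variable ingredients yourself. Prepare and quantify all plasmids centrally, buy one lot of cell-free mix, and hand out single-use master mixes. Dispense the beads yourself too, since they settle quickly.

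4. Make expression visible with a GFP fusion, if you haven't already. Green beads provide an instant check on expression, though not on DNA binding, and a slight excess of protein over bead capacity evens out the yields. Express overnight at a lower temperature if the kit allows.

5. Screen the mystery proteins in advance, using wheat germ extract for the zinc fingers. Human C2H2 arrays tend to give motifs considerably more often from wheat germ than from E. coli kits. You'll need a suitable vector and about 5 µL of reaction per selection per round. The gain varies and may be smaller for homeodomains, so compare a few failures and a control in both systems before buying for the class. Give each pair a control, one mystery protein that you know works and, if there's room, a true unknown. Add about 50 µM zinc for the fingers and leave EDTA out of the binding and wash buffers.

6. Build in rescue points. Freeze spare protein and pools from every round, keep a backup dataset, and end each afternoon with the PCR running. Use barcoded libraries so that you can spot contamination between neighbours.

To find the source of the variation, run one protein in eight replicates yourself, then have novices do the same. If only theirs scatter, add a short pipetting and bead-handling exercise. Finally, time a novice through the finished protocol. If it still overruns, see whether two rounds suffice by reanalysing any round-two material you kept.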